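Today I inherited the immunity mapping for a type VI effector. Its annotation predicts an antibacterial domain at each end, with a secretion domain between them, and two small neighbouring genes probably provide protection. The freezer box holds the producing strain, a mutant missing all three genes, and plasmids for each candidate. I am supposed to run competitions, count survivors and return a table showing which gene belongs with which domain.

The mutant is tempting prey, but what would survival mean? Deleting immunity doesn't necessarily make a species vulnerable. If it tolerates one domain anyway, I would see one active end and one useful gene, and everything would look consistent. Neither secretion blots nor catalytic mutants would expose that. Precedent is sparse, but I can check with foreign prey.

I'll see whether each domain harms laboratory E. coli when expressed in the appropriate compartment. If so, I need an attacker whose other effectors won't swamp the result. I'll find them by comparing secretomes with and without a working apparatus, then remove them along with mine, leaving immunity and structural genes alone. Hcp must still come out, and leftover killing would suggest I missed one.

Into that background go vector, full effector and both truncations, each effector construct checked for secretion. Both prey species get vector, each candidate, or the two together. My table will pair a domain with whichever gene alone rescues it. Should kin resolve both pairs, I can drop the E. coli panel.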